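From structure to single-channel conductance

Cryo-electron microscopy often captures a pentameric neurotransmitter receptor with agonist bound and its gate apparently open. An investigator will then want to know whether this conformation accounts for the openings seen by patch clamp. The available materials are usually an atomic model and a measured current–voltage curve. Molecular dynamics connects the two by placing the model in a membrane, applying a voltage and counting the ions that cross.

A pore conducts only the ions that reach it. Many arrive through lateral fenestrations in the extracellular domain, which may be overly compact in a deposited structure. Restraining those coordinates keeps the gate open but can also lock in this obstruction, making inward cation current severalfold too small.

Relaxation must therefore precede restraint. After gradually releasing the backbone, run about four 1 µs trajectories at zero voltage, with only weak tethers on the agonist. Tens of nanoseconds will miss rearrangements that take hundreds. Once domain RMSDs, hydration and opening radii level off, choose at least two snapshots with hydrated pores and representative fenestrations, without knowing their currents. Collapsed pores are unusable.

Restrain each backbone to its snapshot at 5 kcal/mol/Å² and apply 0, ±100 and ±250 mV, using at least three 150 ns runs each. Current is net charge transferred divided by time. Fit each polarity separately, since agreement in one direction can conceal false rectification.

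The procedure has had little testing, and outward conductance may overshoot. Judge it against both experiment and a control restrained to the deposited structure.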